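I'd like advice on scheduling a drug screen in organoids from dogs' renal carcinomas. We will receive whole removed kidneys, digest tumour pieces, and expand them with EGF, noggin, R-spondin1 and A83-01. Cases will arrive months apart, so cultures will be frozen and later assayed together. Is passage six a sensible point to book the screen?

Staggered arrivals would ordinarily raise concern about assay batches, but screening together deals with that.

The date depends more on what six passages do to unsorted tissue. When wanted and unwanted cells share a medium, waiting for greater numbers also gives the better-supported type time to dominate. You could end up attributing normal kidney's drug responses to the cancer.

In adult humans, renal carcinoma organoids generally need EGF, while R-spondin1 and A83-01 help normal kidney, so we keep the first and omit the others. This runs against predictions from the mutations and has no known explanation. For dogs it is only grounds for suspicion.

Schedule a two-week pilot first. Plate equal numbers from several tumours and uninvolved cortex in your full medium and in versions lacking each factor, including EGF. If dogs resemble us, losing R-spondin1 or A83-01 should reduce normal counts and spare tumour counts. Combine whichever omissions prove selective, test them over several passages, and book the earliest passage that gives enough cells with the parent tumour's alterations intact.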